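When plasma metabolites pass from a polar separation column into a mass spectrometer, sodium emerges as a broad band. Remove most of it beforehand and some later amino acids give stronger signals, even in their sodium-bound forms. Probably the sodium was suppressing ionisation. The general point is that a sample's background can weaken the very process used to examine it.

Now take that thought to an abattoir laboratory.

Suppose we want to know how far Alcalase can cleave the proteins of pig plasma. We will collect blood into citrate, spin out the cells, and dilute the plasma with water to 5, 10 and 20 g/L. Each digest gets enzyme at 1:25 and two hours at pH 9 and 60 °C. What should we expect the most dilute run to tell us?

Our proteins stand where the amino acids stood, digestion replaces ionisation, and the background is salts and other small solutes. The physical mechanism needn't be shared, and we can't single out sodium. But we should suspect a low result that understates how cleavable the proteins are.

In citrated cattle plasma, dialysable components cost about a third of the hydrolysis even at 5 g/L, and removing them gives about 19% across this range. For pig plasma, that is a reason to check, and the numbers may differ.

So dialyse one portion cold, at a 14 kDa cutoff, until the distilled water stays near 1 µS/cm. Remeasure its protein before dosing, and digest both portions at 5 and 20 g/L. If the suspicion is right, the dialysed portion should come out higher even at 5 g/L.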